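Dear student,

A mixture can keep reacting long after you finish preparing it. When insect cells secrete the protein-trimming enzyme ACE2, it loses its purification tag during culture, probably by cutting it off itself. Little is recovered, and the cells seem to have made little.

Similarly, mouse blood left on ice can lose most of its plasma arginine, probably to an enzyme in the tube, making the animal look deficient. Each time, something disappears from a waiting liquid and the organism takes the blame.

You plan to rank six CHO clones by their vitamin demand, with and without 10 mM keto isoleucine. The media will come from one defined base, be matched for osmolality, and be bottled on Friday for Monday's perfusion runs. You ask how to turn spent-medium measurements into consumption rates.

Your bottles are the waiting liquid, and your clones would look hungry for whatever vanished over the weekend. With this additive, watch riboflavin. Rough evidence suggests that over half can go before any cells arrive, probably through chemical breakdown. Thiamine forms adducts but is scarcely diminished. No enzyme is implicated here, so there is no obvious inhibitor to add.

Instead, assay riboflavin in both finished media on Monday, using standard addition, and again as the bottles are used. Give each culture its own measured inlet value. Keep cell-free portions under culture conditions too, and deduct their losses before ranking the clones.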